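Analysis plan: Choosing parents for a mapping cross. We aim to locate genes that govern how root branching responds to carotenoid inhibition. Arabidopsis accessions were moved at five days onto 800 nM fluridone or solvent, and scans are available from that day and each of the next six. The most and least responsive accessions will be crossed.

Accessions will receive two rankings. Fluridone promotes laterals on root present at transfer, apparently through transiently raised auxin, and represses them on later growth. Ranking by totals could thus label a strong responder insensitive, while ranking by new growth would ignore promotion. We will project each starting tip position onto later scans and record counts and lengths for both regions. Each region's response will be its mean treated count minus its mean solvent count within that accession. Day four is the provisional endpoint, subject to the daily curves. Parents will be chosen separately for each response.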